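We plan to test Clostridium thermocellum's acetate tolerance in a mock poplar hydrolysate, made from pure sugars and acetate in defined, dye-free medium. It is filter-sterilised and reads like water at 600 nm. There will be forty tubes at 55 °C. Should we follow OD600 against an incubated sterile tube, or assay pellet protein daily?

Your plan resembles a troublesome one, in which cells are measured through a liquid that they can alter. If that liquid loses absorbance as they multiply, the loss is deducted from their signal. In real poplar hydrolysate, this organism can remove enough colour to flatten growth curves or push them below zero, so an ordinary blank can't establish that nothing grew.

That requires colour to remove, and your mixture has none at 600 nm. The loss can't exceed the medium's own absorbance, which is effectively zero.

Use OD600 and save yourself the assays. Read each mixed tube against the sterile one from inoculation onward, and report a flat trace as no detectable growth during the period observed.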